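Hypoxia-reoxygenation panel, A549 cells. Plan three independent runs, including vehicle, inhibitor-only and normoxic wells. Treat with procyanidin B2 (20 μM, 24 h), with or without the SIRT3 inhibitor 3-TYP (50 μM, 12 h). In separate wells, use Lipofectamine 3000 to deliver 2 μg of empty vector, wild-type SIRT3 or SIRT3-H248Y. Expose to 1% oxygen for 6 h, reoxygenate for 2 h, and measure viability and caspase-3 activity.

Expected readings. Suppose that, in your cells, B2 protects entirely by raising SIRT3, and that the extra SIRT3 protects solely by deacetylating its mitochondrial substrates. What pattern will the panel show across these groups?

Let's go through what each addition does besides its intended job. 3-TYP is a nicotinamide analogue that inhibits catalysis, and H248Y replaces the catalytic histidine. Could either also lower SIRT3 protein? It would take a large loss to mimic inactivity, and neither is expected to cause one. More to the point, we have stipulated that protection comes solely from deacetylation, so absent enzyme and inactive enzyme predict the same result. A blot would matter for proving the mechanism, but it doesn't alter this prediction.

Next, lipid and DNA stress cells, and 50 μM inhibitor may have some toxicity of its own. These effects would have to swamp the reoxygenation injury to hide the pattern, which is unlikely under ordinary conditions. We have empty-vector and inhibitor-only wells to show them, and vehicle wells cover the solvent.

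Finally, B2 is a reducing polyphenol and can inflate tetrazolium or resazurin readings. Changing the medium before the assay removes most of that contribution, and caspase-3 gives us an independent readout.

So we expect hypoxia-reoxygenation to lower viability and raise caspase-3 activity relative to normoxia. B2 will move both back towards normal, and adding 3-TYP will largely abolish that protection, bringing the values near those of the inhibitor-only wells. Those wells may match vehicle or be somewhat worse, because basal SIRT3 is also blocked. Among the transfected wells, wild-type SIRT3 will raise viability and lower caspase-3 relative to empty vector. H248Y will give no protection, resembling empty vector or faring slightly worse if it competes with the endogenous enzyme.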